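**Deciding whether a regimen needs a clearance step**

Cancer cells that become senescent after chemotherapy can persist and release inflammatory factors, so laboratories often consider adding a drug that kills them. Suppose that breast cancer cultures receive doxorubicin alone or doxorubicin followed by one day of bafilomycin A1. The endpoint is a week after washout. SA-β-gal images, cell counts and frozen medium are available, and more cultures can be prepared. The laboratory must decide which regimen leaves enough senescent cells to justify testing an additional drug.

The decision requires an estimate of the remaining burden that works equally well under both regimens. SA-β-gal cannot be trusted to supply it. Bafilomycin can leave this lysosomal stain nearly blank a week later while enlargement and arrest markers persist. Any definition requiring positivity could therefore make further treatment seem unnecessary. Neither a strong LysoTracker signal nor side scatter resolves the problem, since both may rise while staining is absent.

Begin by sampling and counting both arms and untreated controls before the inhibitor, at its removal and at the endpoint. Fix harvested adherent cells in 70% ethanol and stain with propidium iodide and RNase. Record at least 10,000 events with DNA on a logarithmic scale, excluding doublets but retaining giant cells. Align the histograms to the untreated G1 peak and hold the 2C, 4C, 8C and 16C gates constant. Then calculate two quantities.

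Polyploid fraction = cells above 4C ÷ intact single cells

Polyploid cells per dish = polyploid fraction × cell count

Report both, because bafilomycin delays diploid regrowth and can increase the first without increasing the second.

Next, image parallel wells after 24 hours of EdU labeling. Count EdU-negative cells that exceed the untreated 95th percentile for both size and p21. This score takes priority where polyploidy is uncommon, as it includes cells arrested at 2C or 4C. Corroborate it with secreted IL-8 and VEGF per cell, and assay death, which can also accompany high IL-8.

Base the decision on the number of enlarged, arrested cells remaining. If they persist, the regimen is still a candidate for a clearance step, however pale its wells. A stain that agrees with imaging after chemotherapy alone, but is the only marker lost after bafilomycin, suggests interference.

Support for this approach comes chiefly from one colon cancer line at one dose. Ploidy remains a proposed proxy, imaging needs local validation, and claims of permanent arrest require following regrowth.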